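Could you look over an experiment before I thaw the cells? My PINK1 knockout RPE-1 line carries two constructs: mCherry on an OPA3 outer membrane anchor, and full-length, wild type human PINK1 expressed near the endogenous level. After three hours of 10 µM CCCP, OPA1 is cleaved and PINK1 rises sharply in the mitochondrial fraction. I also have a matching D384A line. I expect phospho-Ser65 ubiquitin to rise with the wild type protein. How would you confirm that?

Most people would first blot vehicle and CCCP samples for phospho-ubiquitin, expecting it to follow PINK1 accumulation. That is the right plan here.

Accumulation can mislead when PINK1 itself is fixed directly in the outer membrane, probably because it then misses the TOM engagement needed for activation. Trimming the helix that begins at Ile111 can also leave expressed protein inactive. Your anchor is on mCherry. The kinase has its native targeting region and complete helix, so neither concern applies and you need no new constructs.

Treat the wild type and D384A lines with vehicle or 10 µM CCCP for three hours, and prepare mitochondrial fractions with phosphatase inhibitors. Probe for PINK1, phospho-Ser65 ubiquitin and OPA1. Normalize the first two to a mitochondrial loading control, then to treated wild type. Expect a clear phospho-ubiquitin smear in treated wild type and little or none elsewhere.

Labs disagree about anchored PINK1, so test its activity directly if you ever move the anchor onto the kinase. For now, go ahead and thaw the cells.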